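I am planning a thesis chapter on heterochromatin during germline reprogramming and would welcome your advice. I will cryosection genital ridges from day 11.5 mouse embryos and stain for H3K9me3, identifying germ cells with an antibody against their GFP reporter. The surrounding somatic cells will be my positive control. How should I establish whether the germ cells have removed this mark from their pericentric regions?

Your somatic control cannot settle this. With routine fixation at this age, somatic cells stain normally while germ cells look depleted or blank, even though they retain H3K9me3 at a reduced level. The decisive step is extra fixation after sectioning.

Fix the ridges for three hours in ice-cold 4% paraformaldehyde and cut neighbouring cryosections. Wash away the embedding medium, then post-fix one slide for 30 minutes at 37 °C and its partner for 10 minutes at room temperature. Stain both for H3K9me3, GFP and DNA, and image them identically. Pericentric signal that appears only after the longer treatment shows that the blank was an artefact.

Extra fixation does not rescue every target, so also make nuclear spreads. Dry freshly dissociated cells gradually on slides covered with fixative containing Triton X-100, and co-stain for OCT4. Compare mean H3K9me3 intensity in the DAPI-dense regions of germ and somatic nuclei.

If either preparation reveals the mark, write that it is present, adding that it is reduced if your measurements agree.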